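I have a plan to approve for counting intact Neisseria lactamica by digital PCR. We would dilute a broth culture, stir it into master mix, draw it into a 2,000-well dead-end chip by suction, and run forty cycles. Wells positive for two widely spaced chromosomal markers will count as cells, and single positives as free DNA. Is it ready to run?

I pause at the stirring, because the sample meets the chemistry while it is still one pool. Anything that breaks then scatters its contents over many compartments and looks as though it had always been debris.

PCR reagents lyse gonococci. For this relative I have only a suspicion, but if it behaves likewise, we'll undercount cells and blame the culture for DNA that we released ourselves. Faster pipetting would merely shorten the contact.

I'll change the order before approving it. We'll load about 250 colony-forming units in 2.5 µL of PCR-compatible medium, then 8 µL of mix containing 5 µL of 2x master mix, then oil. A cell that bursts will now leave both markers in its own well. Alongside, I'll run plate counts and one premixed chip, which should show fewer doubles and more singles if my suspicion is right.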